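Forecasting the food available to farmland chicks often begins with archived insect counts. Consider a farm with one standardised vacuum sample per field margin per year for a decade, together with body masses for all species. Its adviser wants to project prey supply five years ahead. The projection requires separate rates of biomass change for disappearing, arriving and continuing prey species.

The customary correction subtracts a shuffle of pooled years, but this erases any decline shared evenly among species and makes the forecast too optimistic.

A sound baseline comes from randomly halving the individuals within each sample. Compute the three components between halves, in both orders, and place them at zero years. Compute them across years from the same halves, then fit each against the interval. These fitted trends, expressed per half-sample, feed the projection. Evidence that halves mimic field replicates is thin, so verify this with duplicate samples.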